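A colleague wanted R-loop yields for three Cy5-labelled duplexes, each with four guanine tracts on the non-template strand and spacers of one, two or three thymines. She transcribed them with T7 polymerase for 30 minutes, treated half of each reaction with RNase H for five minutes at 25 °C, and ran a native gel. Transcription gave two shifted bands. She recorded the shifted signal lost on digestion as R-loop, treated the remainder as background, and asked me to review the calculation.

The single-thymine spacers are the warning sign. They allow a very stable G-quadruplex (G4) in the displaced strand, and R-loops containing one can partly withstand mild RNase H treatment. Her background may be real product, with the largest share discarded from the shortest-loop construct.

The essential correction is to use the undigested lane: R-loop % = 100 × (faster band + slower band) / total lane DNA signal. The faster band normally contains an intramolecular DNA G4, and the slower a DNA:RNA hybrid G4. I recommended this repeat to justify counting both.

1. Include untranscribed DNA and an undigested reaction for each duplex.
2. Substitute 1 mM ITP plus 4 mM GMP for GTP. The weakened hybrid should leave neither band.
3. Substitute 7-deaza-GTP plus GMP, which should eliminate just the slower band.
4. Prepare a G4-only marker by cooling DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It should run just above duplex and, once transcribed, give mainly the faster R-loop.
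5. Stop a 20 µL reaction with about 1 µM competitor promoter DNA, then add 2.5 U RNase H for five minutes at 25 °C.
6. Quench everything, unheated, with about 10 mM EDTA and 0.08% SDS, which prevents polymerase from shifting the faster band. Run a 10% native polyacrylamide gel at 4 °C for roughly an hour.
7. Excite Cy5 directly, and report both species and the transcription time. Report resistance separately as the faster band's lane fraction after digestion divided by that before.

Bands that persist with ITP or match the marker need more evidence, and conflicting controls call for testing the survivor for labelled RNA. Because laboratories disagree about resistance, she should also run digestion time courses at 25 °C and 37 °C beside the marker.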